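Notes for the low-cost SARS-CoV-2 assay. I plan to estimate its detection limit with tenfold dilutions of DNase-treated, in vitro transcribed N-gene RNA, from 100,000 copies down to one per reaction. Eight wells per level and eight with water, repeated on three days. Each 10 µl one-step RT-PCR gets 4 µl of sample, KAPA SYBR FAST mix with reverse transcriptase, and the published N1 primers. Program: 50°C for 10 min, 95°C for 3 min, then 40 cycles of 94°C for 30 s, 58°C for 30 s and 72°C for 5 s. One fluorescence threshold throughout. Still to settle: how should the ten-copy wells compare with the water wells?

Let's start with how long ten copies take to become visible. The N1 product is 72 base pairs, and we need roughly 10^10 to 10^11 molecules to cross threshold. That takes 30 to 33 perfect doublings, so with imperfect reverse transcription and amplification we expect a Ct of roughly 33 to 37.

Could sampling or the short extension lose those wells? At a mean of ten copies, virtually every well receives RNA, although about 37% of one-copy wells receive none. Five seconds of extension, following 30 seconds of annealing, is ample for this product. Neither is a serious concern.

Now we put the competing reaction alongside. Assuming 200 nM primers, we have about 10^12 molecules of each against ten targets. They spend ten minutes at 50°C with an active reverse transcriptase, which can also extend DNA primers, then get 40 fairly permissive annealing steps. If just one primer in 10^11 forms an amplifiable dimer early on, we have as many artifact templates as real ones. N1 was designed for use with a probe, which ignores such products, whereas SYBR reports them, and a dimer of 40 to 50 base pairs is not much dimmer than the target. At 100,000 copies, the target crosses around cycle 20 to 23 and wins easily. At ten copies, that lead is gone.

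So we should expect at least some water wells to cross in the mid to late thirties, probably overlapping the ten-copy wells, although only a run can establish the actual gap. Threshold crossing alone could then suggest falsely good detection, even at one copy. We should add a melt curve, identify the true peak using high-copy wells, and check representative low-copy and water products on a high-percentage gel. If dimers appear, we can lower the primer concentration or raise the annealing temperature. We then define the limit as the lowest level giving the correct product in at least 95% of wells (23 of 24), with none in water, adding finer dilutions around it.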